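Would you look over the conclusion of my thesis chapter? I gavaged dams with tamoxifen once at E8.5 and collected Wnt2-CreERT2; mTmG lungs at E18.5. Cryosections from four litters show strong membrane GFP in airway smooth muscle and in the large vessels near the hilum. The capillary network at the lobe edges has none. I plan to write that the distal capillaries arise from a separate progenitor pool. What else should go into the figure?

That conclusion would exclude a real lineage, because E8.5 Wnt2-positive progenitors do make lung capillary endothelium. With this driver, mTmG recombines so infrequently that capillaries can look negative beside strongly labeled proximal vessels.

Repeat the trace with R26R-EYFP. It is dimmer, but expect roughly ten times as many labeled cells or more. That estimate rests on little material, so check it by mating driver heterozygotes with EYFP/mTmG animals. Measure the labeled percentage of live lung cells by flow, and take the ratio between reporters within each of several litters.

For the figure, stain thick sections from single-reporter lungs with anti-GFP and search by confocal microscopy for labeled endomucin-positive, VWF-negative cells. Plot their number divided by all labeled cells for each reporter. Add ERG to confirm endothelial identity, a panel showing driver expression at induction, and a control without tamoxifen.

Present the share of capillary cells that are labeled as a lower bound. EYFP also misses cells, and additional sources remain possible.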